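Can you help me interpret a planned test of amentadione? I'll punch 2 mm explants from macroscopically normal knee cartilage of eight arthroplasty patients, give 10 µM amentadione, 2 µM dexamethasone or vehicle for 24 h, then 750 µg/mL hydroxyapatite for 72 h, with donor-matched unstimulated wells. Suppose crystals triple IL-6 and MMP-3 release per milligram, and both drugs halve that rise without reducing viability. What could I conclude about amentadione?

If unstimulated release is set at 1, crystals raise it to 3 and either drug brings it to about 2. That is half of the induced rise, or a third of total release. Preserved viability argues against the fall being due to cell death.

Cartilage from arthroplasty patients varies considerably, even where it looks normal, and you might wonder whether that could create the difference. With treatments compared within each donor and release expressed per milligram, differences between patients are shared across conditions and would not favour a drug. Analyse the data as paired, with the eight donors as your replicates. The dexamethasone response confirms that the system can register an anti-inflammatory effect.

You could conclude that pretreatment with 10 µM amentadione reduces hydroxyapatite-induced release of IL-6 and MMP-3 from human cartilage explants by about half, without detectable toxicity. This supports a protective effect against the inflammatory and catabolic response to crystals ex vivo, similar in size to that of 2 µM dexamethasone under these conditions.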